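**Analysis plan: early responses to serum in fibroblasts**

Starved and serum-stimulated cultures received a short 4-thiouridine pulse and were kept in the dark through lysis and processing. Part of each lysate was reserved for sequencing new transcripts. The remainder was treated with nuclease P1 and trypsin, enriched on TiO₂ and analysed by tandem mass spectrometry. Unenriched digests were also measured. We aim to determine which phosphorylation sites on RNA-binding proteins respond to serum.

**Choice of search.** Thiouridine, P1 and TiO₂ also appear together in RNA crosslink mapping. When labelled material has received UVA, the commonest peptide adduct can be a nucleotide with two phosphates (+385.9916 Da), and searching only the expected monophosphate (+306.0253 Da) misses it. That requires a photochemical bond between RNA and protein. Our material stayed in the dark, so we will perform a conventional phosphopeptide search without nucleotide adducts.

**Identification.** We will specify trypsin with up to two missed cleavages and variable phosphorylation (+79.9663 Da) on serine, threonine and tyrosine. Methionine oxidation will be variable, and the cysteine modification will match the alkylating reagent. Matches will be filtered to a 1% false discovery rate. Sites will require a localisation probability of at least 0.75.

**Comparison.** We will normalise log-transformed intensities and adjust for protein abundance using the unenriched digests. Conditions will be compared across biological replicates with moderated t-tests and Benjamini–Hochberg correction.

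**Interpretation.** Localised phosphates will be reported as protein phosphorylation. No phosphatase control is needed to distinguish them from crosslinked RNA.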